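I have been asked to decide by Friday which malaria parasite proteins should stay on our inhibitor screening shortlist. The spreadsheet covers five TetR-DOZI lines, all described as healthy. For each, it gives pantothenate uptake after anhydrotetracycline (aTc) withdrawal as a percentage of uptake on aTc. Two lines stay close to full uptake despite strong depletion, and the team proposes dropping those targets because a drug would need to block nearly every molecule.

My ranking depends on what those percentages are percentages of. A healthy-looking line may have lost much of its transport even on aTc, and normalising to itself erases that loss. I could end up discarding a target that is very sensitive to partial inhibition.

I will request initial uptake per cell for each line and its unmodified parent, stage-matched, with and without aTc. Then I will divide each arm by the equally treated parent. If both arms fall short, the flat response cannot show spare capacity. Both targets stay unranked until I know.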